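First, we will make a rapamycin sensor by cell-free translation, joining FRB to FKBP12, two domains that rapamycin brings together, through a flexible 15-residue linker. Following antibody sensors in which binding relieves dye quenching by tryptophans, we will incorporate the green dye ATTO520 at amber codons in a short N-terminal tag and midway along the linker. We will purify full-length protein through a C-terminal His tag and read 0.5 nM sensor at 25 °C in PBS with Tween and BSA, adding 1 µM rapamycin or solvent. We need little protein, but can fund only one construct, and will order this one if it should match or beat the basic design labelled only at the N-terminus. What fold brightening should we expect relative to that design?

Rapamycin supply should not limit either design. At 1 µM it exceeds the sensor two-thousandfold and is far above the nanomolar affinities involved, so binding should be nearly complete. Double amber suppression will lower yield, but truncated chains lack the His tag and little protein is needed, so that concern also falls away.

Tryptophan quenching requires near contact. Both FRB and FKBP12 have a tryptophan at their rapamycin-binding surfaces, so a dye that reaches one could brighten when displaced. A dye midway along the linker has no assured access to either. If it stays bright, it adds background. For illustration, a terminal dye rising from 0.5 to 1 gives twofold brightening, but adding a constant signal of 1 gives 2 divided by 1.5, or about 1.3-fold.

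Two ATTO520 molecules can also stack into a dark dimer, which helps only if binding pulls them apart. In antibody sensors, the antigen and the pairing of the variable domains can displace the dyes and disrupt that contact. FRB, however, is a four-helix bundle whose two ends lie close together. The N-terminal tag and the linker therefore emerge from the same end of one rigid domain, keeping the dyes within reach of each other whether or not rapamycin is bound. Closure onto FKBP12 could stretch the linker somewhat, but its flexible midpoint and the tag probably retain enough slack to meet. The likely risk is persistent dimer quenching in both states, which also draws the terminal dye away from the tryptophans responsible for the response.

The double-labeled sensor should be expected to brighten only about 1- to 1.3-fold with rapamycin, roughly 0.6 to 0.9 times the fold response of a working N-terminal design. The figures are rough, but a weaker response is considerably more likely than a match or a gain. The single funded construct should be the one labeled only at the N-terminus.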